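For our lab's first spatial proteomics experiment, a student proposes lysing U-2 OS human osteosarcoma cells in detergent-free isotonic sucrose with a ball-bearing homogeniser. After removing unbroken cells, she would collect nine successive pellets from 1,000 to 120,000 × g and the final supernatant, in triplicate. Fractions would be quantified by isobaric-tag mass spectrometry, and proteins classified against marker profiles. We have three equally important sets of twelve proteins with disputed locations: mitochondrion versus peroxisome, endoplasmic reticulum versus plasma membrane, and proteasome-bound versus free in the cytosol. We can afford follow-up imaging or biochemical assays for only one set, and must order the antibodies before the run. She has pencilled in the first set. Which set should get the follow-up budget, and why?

Your follow-up money is best spent where a protein would give much the same profile whichever location were true. Successive pelleting separates mainly by particle size, so what matters is what each compartment becomes after homogenisation.

Proteasome-bound and free proteins sound difficult to separate because both are cytosolic. However, proteasomes are 20S to 30S particles, and an adequately long spin at 120,000 × g should enrich them in the last pellets while most free proteins stay in the supernatant. Loose partners might fall off, and other large complexes could sediment similarly, but gentle lysis and keeping the supernatant give this set a good chance of an answer.

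Mitochondria and peroxisomes are the natural worry, since they contaminate each other in a conventional crude pellet. Here, though, both should remain largely intact in isotonic sucrose, each with a characteristic size range. From general knowledge of these organelles, I expect mitochondria to peak earlier and peroxisomes somewhat later. Nine pellets should sample that shift, and classification needs only reproducibly different profiles, not pure fractions. Scarce peroxisomal markers and dual residents could leave some calls uncertain, but there is a physical basis for separation, although results on how well pelleting resolves this pair differ between laboratories.

The endoplasmic reticulum and plasma membrane do not survive as intact objects. Both tear into sheets and vesicles whose broad, overlapping sizes depend largely on shearing. They are therefore liable to spread across the same pellets, and your design has no density gradient to exploit their different compositions. Ribosomes on rough reticulum may shift its average profile enough to separate good markers, but disputed proteins are less likely to behave so neatly. A reticulum protein concentrated in smooth regions or at surface contacts could resemble a true plasma membrane resident, and triplicates would simply reproduce that resemblance.

This ambiguity is also one that antibodies can resolve well, since surface staining and an internal network look quite different. I am moderately confident of the ranking, as the actual resolution will depend on your homogenisation. I would change her pencilled choice and order antibodies for the endoplasmic reticulum versus plasma membrane set.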